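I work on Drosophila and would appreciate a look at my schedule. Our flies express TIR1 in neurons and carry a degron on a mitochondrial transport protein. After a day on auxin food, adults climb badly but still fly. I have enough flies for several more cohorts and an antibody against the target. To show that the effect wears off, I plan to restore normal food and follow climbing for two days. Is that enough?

Keep testing flight too. A behaviour can outlast the protein that supports it, and that protein may take days to rebuild. Flight could therefore give way on normal food while climbing improves, and your schedule would record only the improvement.

Begin with cohorts fed auxin continuously, starting them at different times so that all are tested at one adult age. Find when climbing and flight each decline. Since flight survives the first day, continue for at least the three days your whole experiment spans.

Then blot head extracts during your one-day treatment and after the food change. Count every hour of low protein as depletion, whichever food the flies are eating. If that span exceeds the delay for flight, be prepared for a late defect.

Finally, test both behaviours against age-matched controls at the change and 24 and 48 hours later, going longer if protein is still low. Judge recovery separately for each.

This reasoning rests on limited evidence from worms, so let your own time courses set the schedule in flies.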